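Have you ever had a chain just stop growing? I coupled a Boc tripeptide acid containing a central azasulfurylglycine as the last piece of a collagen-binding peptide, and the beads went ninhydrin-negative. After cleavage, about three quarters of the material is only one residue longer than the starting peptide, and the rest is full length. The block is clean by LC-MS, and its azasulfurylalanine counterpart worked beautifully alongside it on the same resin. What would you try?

My best bet is that the activated block fragments and transfers only its N-terminal residue, leaving a Boc-capped, ninhydrin-negative chain. The likely culprit is azasulfurylglycine's extra NH, which is methylated in your successful analogue. Recoupling won't help if the amines are consumed, and omitting base is no safeguard.

Identify the added residue by mass or MS/MS. If it's the N-terminal one, protect the block ester's sulfonyl-bound hydrazide nitrogen with Fmoc-OSu and sodium carbonate, then free the acid. If that takes TFA, use Alloc instead of Boc. Couple to fresh peptide resin with DIC/HOBt, then remove Fmoc with piperidine and any Alloc with palladium.

If it's the C-terminal residue, the block probably coupled and the sulfamide then broke, possibly during cleavage. Compare 15 minute and two hour TFA treatments, and shorten yours if the ratio improves. Run a chloranil test too, since ninhydrin can miss exposed proline.

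For a few milligrams, just purify the full-length quarter.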